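Antibody staining for flow cytometry is meant to measure how much capsule coats a bacterium. I read that people avoid formalin for fear of spoiling the antibody's target. Yet one loose capsule stains more strongly and steadily when fixed first, probably because fixation tethers it while sparing enough binding sites.

My other reading concerns the exon junction complex, a set of proteins fastened around spliced RNA. It holds on in Empigen, a detergent that removes looser partners, so it can be isolated without the crosslinking that seems necessary. Both methods get needlessly redesigned around an expected loss.

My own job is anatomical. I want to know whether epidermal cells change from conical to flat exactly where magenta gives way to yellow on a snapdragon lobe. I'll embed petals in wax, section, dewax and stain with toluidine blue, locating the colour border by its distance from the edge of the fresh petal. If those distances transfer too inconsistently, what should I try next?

My ruler measurements are also a detour around a loss that I haven't verified, and strong signals are often tougher than expected. Embedding is my formalin or Empigen, and pigment is my potential survivor. Meanwhile, uneven shrinkage could make coincident borders look separate.

Snapdragon's magenta and yellow can remain distinct in wax sections. The reason is unknown, so I can't assume that fixation anchors them, and they are lost during dewaxing and subsequent processing.

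I'll therefore cut across the border in tissue embedded without eosin, and photograph the sections before removing any wax. After staining, I'll photograph the same fields, align them by veins, and count the cells between the colour change and the shape change. Before claiming agreement within a few cells, I'll check the pigment's position against fresh hand sections.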